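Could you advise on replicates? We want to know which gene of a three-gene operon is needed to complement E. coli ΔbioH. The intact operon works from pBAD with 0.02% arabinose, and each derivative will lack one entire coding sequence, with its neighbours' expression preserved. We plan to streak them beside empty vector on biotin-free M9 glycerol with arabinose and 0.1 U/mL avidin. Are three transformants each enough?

Most people would worry about stray biotin, but your avidin binds that. I looked harder at your strong expression of disabled constructs, since abundance can disguise a partial defect. Even the little protein left by a supposed null of the fly receptor Draper probably keeps neuronal pruning going. Biotin demand is so low that an induced esterase missing its catalytic serine can likewise pass as functional.

That requires some enzyme to remain, though, and you are removing whole coding sequences. Arabinose cannot overproduce an absent protein. Keep the induction, streak three independent transformants per construct, and call a gene necessary when all three lacking it fail while the intact operon supports growth.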